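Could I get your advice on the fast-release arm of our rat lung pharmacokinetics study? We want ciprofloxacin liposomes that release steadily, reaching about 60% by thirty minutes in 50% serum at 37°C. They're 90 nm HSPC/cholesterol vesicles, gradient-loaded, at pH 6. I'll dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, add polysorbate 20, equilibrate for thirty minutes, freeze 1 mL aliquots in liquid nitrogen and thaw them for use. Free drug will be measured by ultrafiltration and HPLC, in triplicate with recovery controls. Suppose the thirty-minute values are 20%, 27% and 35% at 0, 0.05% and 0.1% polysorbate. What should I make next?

Those values rise by about 15 points per 0.1% polysorbate, so a straight line suggests trying roughly 0.27%. That only helps if the extra free drug is emerging during the serum incubation, and if surfactant is the main thing controlling the rate.

Filter losses are unlikely to mislead you, given the recovery controls. HSPC with cholesterol is certainly a tight membrane at 37°C, but changing lipid means developing a new formulation, which seems premature. The sucrose is near isotonic, so it should not be imposing much osmotic stress either.

Freezing is the step I would stay with. Gradient loading leaves ciprofloxacin highly concentrated inside the vesicles, and freezing and thawing can nucleate drug crystals there even when sucrose keeps the vesicles intact. Crystalline drug must dissolve before it crosses the bilayer, which tends to slow release. Meanwhile, membranes containing polysorbate may survive freezing less well, so your three samples could differ in how much drug has already escaped before they meet serum. The rise from 20% to 35% might then be a growing burst on top of a slow remainder. More surfactant could bring you to 60% that way, while giving the rats a bolus of free drug followed by a depot. A thirty-minute value alone cannot distinguish that from steady release.

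I would next make an unfrozen series from the same stock, at 0, 0.1, 0.2 and 0.3% polysorbate, keeping the dilution and equilibration unchanged. Run your frozen 0.1% preparation alongside it, and measure free drug before adding serum and at about 5, 15, 30 and 60 minutes. Choose the lowest concentration that approaches 60% from a low starting value, then prepare it fresh from refrigerated stock on dosing days.

I am fairly confident that freezing works against your aim, although crystallisation is an inference here. I am less sure that polysorbate alone will reach the target without appreciable initial leakage, and this series should settle that.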